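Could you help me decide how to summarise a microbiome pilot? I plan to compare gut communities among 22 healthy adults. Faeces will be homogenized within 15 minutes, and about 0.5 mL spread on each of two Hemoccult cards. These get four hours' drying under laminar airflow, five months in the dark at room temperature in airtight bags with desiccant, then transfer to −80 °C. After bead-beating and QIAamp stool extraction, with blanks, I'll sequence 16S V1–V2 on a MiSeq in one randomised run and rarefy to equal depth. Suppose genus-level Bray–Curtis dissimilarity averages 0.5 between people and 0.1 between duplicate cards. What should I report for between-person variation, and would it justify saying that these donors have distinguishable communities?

Faecal cards preserve a community mainly by removing water. Once the smear is dry, bacteria cannot multiply and the reactions that break down DNA slow greatly. Bead-beating then recovers DNA whether or not the cells survived, and V1–V2 amplification needs intact stretches of only about 350 bases.

Five months at room temperature does make me consider whether selective growth or decay could blur the differences between donors. For that to happen, the cards would need to stay damp enough for the same few organisms to take over, or lose so much DNA that background contamination dominated. Prompt spreading, four hours of airflow and sealed storage with desiccant leave little opportunity for either, and your blanks would reveal the background. Small taxon-specific shifts are possible, and duplicates would share them, but all donors get the same treatment and such shifts should be minor beside the differences between adults. Substantial blurring would also pull donors together, whereas yours would remain well separated.

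So report a mean between-person genus-level Bray–Curtis dissimilarity of 0.5, alongside 0.1 between duplicate cards as your technical variation. Give the spread of each and the rarefaction depth. There is no need to subtract one from the other, since Bray–Curtis values are not additive variance components. The 231 donor pairs are not independent, so obtain any confidence interval by resampling donors. A PERMANOVA on the 44 cards with donor as the factor will summarise how much variation donor identity explains, and you can also state how often a card's nearest neighbour is its own duplicate.

Yes, that result would justify calling the communities distinguishable. You could write: "The sampled gut communities differed between donors, with mean between-person dissimilarity about five times that between duplicate cards (0.5 versus 0.1)."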